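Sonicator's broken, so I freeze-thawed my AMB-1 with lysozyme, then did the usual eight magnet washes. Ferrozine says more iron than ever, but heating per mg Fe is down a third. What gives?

My best bet is incomplete lysis. Freeze-thaw with lysozyme is much gentler than sonication, and unbroken cells still follow the magnet through all eight washes. Over half their iron can be nonmagnetic, which ferrozine counts but which produces no heat, so your apparent yield rises while heating per mg falls.

Clumping could also contribute. Without sonication to shear it, DNA glues chains and debris together, which can reduce heating. Less likely, your assay is reading high, so rerun an old prep alongside fresh standards.

The quickest check is phase contrast microscopy with a membrane-permeant DNA stain. Spirals or rounded cells mean poor lysis, while stringy, stained clumps mean DNA. Also multiply heating per mg by total iron. If total watts per gram of paste are normal, you probably have your usual magnetosomes plus extra iron.

To rescue the prep, pass it three times through a borrowed French press at about 18,000 psi, or use a neighbour's probe sonicator. Add DNase I at 20 µg/mL with 5 mM magnesium chloride in EDTA-free buffer for 30 minutes, then rewash. Once the cells are gone, repeat the ferrozine and remeasure heating at your usual concentration and field settings.

If you can't borrow anything, repeat the lysozyme at 1 mg/mL with 5 mM EDTA to open the outer membrane, then wash before the DNase. Keep detergent as a last resort, since it strips the magnetosome membrane.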